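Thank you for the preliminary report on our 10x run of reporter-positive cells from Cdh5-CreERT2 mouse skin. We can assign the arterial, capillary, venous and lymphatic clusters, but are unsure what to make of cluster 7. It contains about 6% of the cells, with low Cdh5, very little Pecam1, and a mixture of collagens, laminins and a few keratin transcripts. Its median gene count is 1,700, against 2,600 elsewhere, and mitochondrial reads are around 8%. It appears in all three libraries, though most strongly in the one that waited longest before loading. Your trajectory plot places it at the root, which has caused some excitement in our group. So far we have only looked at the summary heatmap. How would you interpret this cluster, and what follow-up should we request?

Cluster 7 is most likely perineurium, the sheath around nerve bundles. These cells express enough Cdh5 to activate the reporter, along with collagens, laminins and Krt19, but little or no Pecam1. They do not appear to supply vessels in normal skin, and the root position is not evidence of a progenitor, since the root is an analysis choice. Stressed fibroblasts with ambient keratin RNA would fit the loading delay and still need excluding.

I would request:

- Per-cell plots of reporter, endothelial (Erg, Cldn5), fibroblast (Pdgfra, Dcn), mural (Rgs5), keratinocyte (Krt14) and perineurial (Krt19, Cldn1, Slc2a1, Itgb4, Perp) transcripts.
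- Ambient RNA correction, doublet scoring and per-library stress scores, followed by reclustering.
- A trajectory rerun without cluster 7.

If the cluster dissolves, treat it as technical. If it persists with coherent markers, stain sections for those alongside ERG, neurofilament and the reporter. Labeled, ERG-negative sleeves around nerves would identify perineurium.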